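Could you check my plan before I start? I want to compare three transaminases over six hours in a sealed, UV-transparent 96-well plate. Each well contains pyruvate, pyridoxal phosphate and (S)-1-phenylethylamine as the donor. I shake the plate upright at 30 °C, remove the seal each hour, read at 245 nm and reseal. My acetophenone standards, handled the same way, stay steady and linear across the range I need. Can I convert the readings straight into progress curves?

Yes, go ahead as planned. Handling would need to change if your donor were 2-(4-nitrophenyl)ethan-1-amine, which gives a red precipitate. That solid is quantified by shaking the plate upside down to collect it on clear adhesive film, then reading upright through the same film each time. Your donor gives acetophenone, which stays dissolved at assay concentrations, so changing the seal discards no deposit. Keep shaking upright, subtract the matching blanks, convert absorbance to concentration with your standard line, and plot the result against time for each enzyme.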